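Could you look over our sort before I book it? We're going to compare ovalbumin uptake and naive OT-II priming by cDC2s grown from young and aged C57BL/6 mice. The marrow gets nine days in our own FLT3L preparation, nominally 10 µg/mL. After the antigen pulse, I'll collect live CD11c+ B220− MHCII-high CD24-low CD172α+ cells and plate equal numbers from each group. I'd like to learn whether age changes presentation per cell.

Add CD115 and CX3CR1 to your stain, and collect the cells negative for both. About half of your current gate can be double-positive DC precursors, which take up more ovalbumin than cDC2s but are poor at priming naive T cells. Any difference in their share between groups could pass for an effect of age on cDC2 function.

Set both boundaries with fluorescence-minus-one controls, and record subset frequencies for each mouse. Include CD83 to distinguish mature from immature double-negative cells. Then titrate matched numbers of double-negative cDC2s against 25,000 labelled naive OT-II cells and compare division after three to five days.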